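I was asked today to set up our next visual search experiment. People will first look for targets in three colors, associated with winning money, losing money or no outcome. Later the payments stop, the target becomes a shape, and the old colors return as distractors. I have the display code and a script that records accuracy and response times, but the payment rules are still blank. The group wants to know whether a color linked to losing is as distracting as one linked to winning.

I should attach the loss to correct answers and make every error or timeout worth nothing. A loss hit will bring −10¢ four times in five and +10¢ otherwise, a gain hit the opposite, and a neutral hit zero.

My instinct is to fine misses more heavily so that nobody gives up. But then finding the loss color saves money, and any capture could be ordinary reward learning. Will people stop answering without that fine? Mostly they won't, with mixed outcomes and instructions saying only that money can be won or lost. I'll verify that by piloting an 800 ms deadline and watching accuracy and timeouts by color and block.

I do expect somewhat fewer loss hits, which means less learning. So I'll tally correct answers and always serve the color that is behind, settling ties randomly.

Some people may skip it on purpose. They would have to spot it first, which should encourage capture. I'll ask what drove their winnings and test whether mentioning color interacts with distractor condition. Finding neither loss capture nor an interaction would reassure me, though only partly.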